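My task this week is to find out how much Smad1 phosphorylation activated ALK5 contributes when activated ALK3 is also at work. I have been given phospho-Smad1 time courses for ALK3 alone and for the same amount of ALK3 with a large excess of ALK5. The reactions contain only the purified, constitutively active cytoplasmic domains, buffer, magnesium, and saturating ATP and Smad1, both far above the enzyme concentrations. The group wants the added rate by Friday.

Most people would start by subtracting the ALK3-only rate from the combined rate, and that is right here. In tissue I would hesitate, because an overexpressed receptor can lower existing signaling, probably by capturing a shared partner such as a type II receptor. These purified domains work without any such partner, and neither will run short of substrate, so I have nothing to replenish. I will fit the early linear part of each time course, subtract the slopes and report the difference with its uncertainty.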